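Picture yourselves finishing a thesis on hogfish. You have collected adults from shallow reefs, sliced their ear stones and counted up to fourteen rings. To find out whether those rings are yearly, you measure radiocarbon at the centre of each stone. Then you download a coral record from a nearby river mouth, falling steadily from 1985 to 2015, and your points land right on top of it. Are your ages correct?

That depends on whether the coral reads what the fish read. Imagine lifting its line by five per mil. It is just as straight, with the same R², but at a decline of 2.3 per mil a year it reaches every value about two years later. Fish that match it are two years older than you think. Correctly aged fish would fall below it.

You may object that rivers lower radiocarbon. They can, yet a coral beside one can still lie above the region's fish. The causes are poorly tested, so measure the difference where you work.

How? Go to the archive. The edge of an adult otolith formed shortly before capture, so you know its date. Mill about 0.2 millimetres from twenty-five to thirty of them, covering several sites and thirty years. Regress radiocarbon on the midpoint of formation, and compare slope and height with the coral. Coral minus edges, divided by the annual decline, is roughly how many years you missed. Then judge your cores against the edge line, provided you know the juveniles grew up in that water.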